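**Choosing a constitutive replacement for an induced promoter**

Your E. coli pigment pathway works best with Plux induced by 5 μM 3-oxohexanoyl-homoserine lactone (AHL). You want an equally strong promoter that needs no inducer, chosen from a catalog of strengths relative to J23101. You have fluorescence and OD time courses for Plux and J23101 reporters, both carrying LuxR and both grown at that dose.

Remeasure the reference before choosing. LuxR with AHL can repress J23101, inflating your target so that you pick too strong a replacement, possibly by severalfold. Run induced Plux beside the reference given only solvent. Average S = (dF/dt)/OD over exponential growth, using background-subtracted readings, and search the catalog for S(induced Plux)/S(solvent-only J23101). Evidence for the effect is limited, so keep an AHL-treated reference solely to see how far it falls in your cells. Never use that culture as the denominator, even if it grows normally.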